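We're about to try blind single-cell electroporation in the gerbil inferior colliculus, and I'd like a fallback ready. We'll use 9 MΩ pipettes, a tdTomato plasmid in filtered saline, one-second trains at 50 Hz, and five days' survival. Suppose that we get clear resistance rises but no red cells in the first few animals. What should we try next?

Look at what the cell is exposed to while its membrane is open. Pores let in more than DNA, so a liquid that's harmless outside a sealed cell may be damaging during delivery. A resistance rise can't reveal this, because it only tells you that you touched something.

For you, that liquid is saline. With mouse cortical neurons, it gives convincing contacts and next to no expression, while potassium gluconate internal solution gives labelled cells. Disturbed ion gradients may be why, but nobody has established that, and extending it to gerbils is an educated guess. If it applies, you'd be tempted to blame weak pulses, and raising the voltage risks labelling neighbours without addressing the fault.

Verify the plasmid and change the filling first, ideally before animal one. Use 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Go no further than an 8–10% rise, and abandon contacts that won't spike even with brief current injections. Try two or three animals at unchanged voltage. If saline was the obstacle, red cells should appear at some logged sites.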